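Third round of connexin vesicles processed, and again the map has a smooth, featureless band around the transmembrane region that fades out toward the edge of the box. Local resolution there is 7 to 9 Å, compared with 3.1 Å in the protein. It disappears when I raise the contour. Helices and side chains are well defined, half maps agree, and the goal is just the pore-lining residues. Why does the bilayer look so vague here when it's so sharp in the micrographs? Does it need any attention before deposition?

This is how a bilayer normally looks in a vesicle reconstruction, and it needs no correction. Each micrograph shows individual membranes edge-on, whereas the map averages thousands aligned on the connexin. The lipids are mobile and the vesicles differ in curvature, so the membrane blurs increasingly with distance from the protein. Sharpening for 3.1 Å weakens that smooth signal further.

Go ahead and deposit the sharpened and unsharpened maps, both unfiltered half maps and the FSC mask. Choose a recommended contour that shows the pore-lining side chains clearly, and leave the band unmodelled.

If you want to show the membrane in a figure, low-pass filter the unsharpened map to about 8 to 10 Å and display it as a transparent surface, noting this in the legend.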